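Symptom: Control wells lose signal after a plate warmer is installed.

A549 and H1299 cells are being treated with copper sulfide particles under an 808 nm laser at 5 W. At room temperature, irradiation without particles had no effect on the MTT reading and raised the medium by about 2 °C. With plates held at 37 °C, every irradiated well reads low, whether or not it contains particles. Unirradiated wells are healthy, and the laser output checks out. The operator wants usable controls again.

Likely cause: The power is too high for the new starting temperature. Moving to 37 °C can lower what particle-free cells withstand by roughly three to five times, so trimming 5 W to 4 W is unlikely to help.

Do not rule this out because a predicted 39 °C gives a negligible thermal dose. The cell layer may run hotter than a probe outside the beam, and it now starts only a few degrees below the damaging range of 41–45 °C. The exact mechanism is unsettled.

Remedy:

1. Seed both lines without particles. Use the plate, volume, warmer and exposure time intended for the real assay, and equilibrate at 37 °C.
2. Restart at a tenth of the old setting, testing 0, 0.5, 1, 1.5, 2 and 2.5 W. This matters most, because a series beginning at a third may contain no safe power.
3. At 24 hours, calculate viability as (irradiated signal − blank) / (unirradiated signal − blank). The unirradiated wells must have spent equally long on the warmer.
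4. Count cells and stain for death in parallel wells. Irradiation can leave fewer cells without leaving visibly dead ones.
5. Select a power below the first decline in the more sensitive line. Require, for example, 90% viability across three experiments, since a nonsignificant loss can still be large.
6. Establish a nontoxic particle concentration separately. Load the cells, wash off unbound particles, and compare untreated, laser-only, particle-only and combined wells. The fault is fixed when only the combination loses viability.

The lower power may still kill loaded cells efficiently, because they also start warmer. Log the starting temperature and irradiance, which is power divided by beam area. The suggested range has a narrow evidence base and says nothing about safety in tissue. Repeat the series whenever the beam, exposure or heater changes.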